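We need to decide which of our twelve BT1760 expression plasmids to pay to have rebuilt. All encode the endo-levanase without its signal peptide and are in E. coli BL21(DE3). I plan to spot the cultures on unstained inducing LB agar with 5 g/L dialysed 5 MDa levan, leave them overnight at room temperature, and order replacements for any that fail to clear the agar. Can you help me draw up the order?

That rule could have you replacing good plasmids, because cells producing active BT1760 can give a wide cloudy halo with no clearing.

Add an empty-vector spot, and hold on to every construct with a cloudy or a clear zone. Melt plugs from each zone, its border, faraway agar and the control at 100°C, then run 0.5 µL on silica thin-layer chromatography beside levan and sugar standards. An oligosaccharide ladder missing from the faraway and control samples confirms endo-levanase activity. Strike every construct that gives this ladder off your order.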